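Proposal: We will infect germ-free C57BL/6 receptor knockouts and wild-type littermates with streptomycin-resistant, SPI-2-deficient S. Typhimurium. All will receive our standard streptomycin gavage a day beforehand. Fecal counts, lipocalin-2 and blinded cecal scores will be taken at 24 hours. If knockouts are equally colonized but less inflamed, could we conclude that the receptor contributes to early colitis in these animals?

Review: Whenever a response is measured after antibiotic conditioning, I ask whether the surviving microbes could explain it. In SPF mice, streptomycin can allow an SPI-2 mutant to colonize with little day-one inflammation, and differences in flora can pass for genotype effects. There I would request ampicillin pretreatment, provided the strain was resistant.

However, although its trigger is unknown, that effect requires a microbiota, and these animals are germ-free. There is no community for streptomycin to reshape, and the difference between the drugs disappears in such mice. Reduced inflammation at equal loads would support the proposed role for the receptor. I recommend proceeding with the pretreatment as written.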